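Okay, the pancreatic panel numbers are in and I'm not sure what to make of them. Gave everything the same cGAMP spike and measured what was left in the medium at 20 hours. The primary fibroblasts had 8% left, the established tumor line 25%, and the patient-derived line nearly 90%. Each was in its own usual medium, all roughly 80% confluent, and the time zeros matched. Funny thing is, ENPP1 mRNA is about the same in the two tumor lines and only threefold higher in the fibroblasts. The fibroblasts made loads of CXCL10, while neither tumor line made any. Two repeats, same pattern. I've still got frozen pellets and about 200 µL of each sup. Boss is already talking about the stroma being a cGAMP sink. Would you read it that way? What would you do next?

I wouldn't call it a sink yet, because cell type is confounded with medium. Ordinary serum contains ENPP1, so if your patient-derived line grows with little or no serum, the media alone could explain the pattern. The same goes if it grows in charcoal-stripped serum, which can lack this activity. CXCL10 suggests the fibroblasts sense cGAMP, provided unspiked cells are negative, but that requires very little uptake.

1. Spike each complete medium without cells and measure at 0, 4 and 20 hours at 37°C. If that reproduces your ranking, medium is the main explanation.
2. Alongside, wash all three cultures and compare them in equal volumes of one medium with 10% charcoal-stripped FBS, to minimize background hydrolysis without starving them. Lots may differ, so confirm that most cGAMP survives in cell-free wells, and otherwise use a tolerated serum-free medium. Subtract the cell-free decay rate and normalize to cell number, since equal confluence doesn't mean equal counts.
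3. Add an ENPP1 inhibitor such as STF-1084 to parallel wells. Rescue supports hydrolysis. If cell-dependent loss persists, consider ENPP3 and measure intracellular cGAMP early to assess uptake.
4. Blot the pellets for ENPP1 and STING. ENPP1 mRNA may not track protein, and low STING could explain the silent tumor lines. A diABZI challenge would help separate poor import from defective signaling.
5. Respike about 50 µL of each supernatant, with and without inhibitor, taking a new time zero. Activity above matching unused medium suggests released enzyme.

I'd tell your boss that the sink idea becomes credible if fibroblasts still clear cGAMP faster in matched medium, ideally across several donors.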